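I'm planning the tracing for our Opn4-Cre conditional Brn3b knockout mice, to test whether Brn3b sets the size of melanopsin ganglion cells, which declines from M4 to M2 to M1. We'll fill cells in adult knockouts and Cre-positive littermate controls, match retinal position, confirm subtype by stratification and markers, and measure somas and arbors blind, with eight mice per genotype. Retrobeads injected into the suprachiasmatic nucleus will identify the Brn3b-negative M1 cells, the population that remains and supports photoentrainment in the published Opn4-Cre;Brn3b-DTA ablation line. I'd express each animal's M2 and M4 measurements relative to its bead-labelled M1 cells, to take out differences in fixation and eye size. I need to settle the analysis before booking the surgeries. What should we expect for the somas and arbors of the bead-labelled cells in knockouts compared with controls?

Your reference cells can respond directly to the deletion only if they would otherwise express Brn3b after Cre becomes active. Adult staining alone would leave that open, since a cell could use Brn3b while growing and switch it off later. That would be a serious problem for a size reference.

So would weak, continuing expression. Can the ablation line exclude either? It sorts cells into dead and alive, and a locus that is only weakly or briefly active might make too little toxin to kill while normally supplying enough Brn3b to affect growth. Preserved photoentrainment shows that the survivors work, but in that line they can still make Brn3b from their other allele.

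Your reference cells may therefore sit at the low end of a gradient. If Brn3b sets size as you propose, removing what little they have should push them the same way as M2 and M4 cells. The outcome to prepare for is smaller somas and smaller, probably less branched arbors. Should every subtype shrink by a fifth, your ratios would show no effect at all.

I would drop the normalisation and compare absolute measurements at matched retinal positions, with cells nested within mice and the bead-labelled cells as a test group. Fix both genotypes in the same batches, and record retinal area to check for differences in eye size.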